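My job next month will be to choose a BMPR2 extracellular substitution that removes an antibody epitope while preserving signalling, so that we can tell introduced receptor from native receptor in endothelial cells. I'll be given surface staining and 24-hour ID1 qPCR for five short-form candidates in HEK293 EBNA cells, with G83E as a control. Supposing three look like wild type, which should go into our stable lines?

Choosing one amounts to calling it normal, and I can't do that from EBNA alone. A substitution can look fine there and still lose reporter activity in endothelial cells, which would undermine everything we built on it. G83E won't alert me, as it fails in either place.

Could I just repeat the qPCR in endothelial cells? That might miss the defect again if the assay turns out to be the culprit. I need both hosts, three DNA doses and one shared protocol.

I'll cotransfect triplicates with BRE-luciferase and β-galactosidase, including wild type, empty vector, G83E, G89E and N126S. Everything gets 48 hours in 10% serum and overnight starvation. From the luciferase/β-galactosidase ratios, I'll calculate (candidate − empty vector)/(wild type − empty vector) per host and dose.

A candidate that passes only in EBNA is out. So is one that fails there with less DNA or the new protocol, and I'd keep those conditions for future screening. I'll build the stable lines with a candidate that tracks wild type in both hosts while the defective controls fail.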